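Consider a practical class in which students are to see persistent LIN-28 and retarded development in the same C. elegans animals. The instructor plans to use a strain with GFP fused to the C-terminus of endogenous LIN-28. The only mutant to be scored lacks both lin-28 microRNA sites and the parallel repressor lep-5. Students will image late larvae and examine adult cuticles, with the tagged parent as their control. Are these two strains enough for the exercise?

The choice of strains depends on the strength of the genotype. C-terminal GFP slightly reduces net LIN-28 activity, which matters when overexpression is moderate. Deleting the microRNA sites alone retards untagged worms while leaving tagged worms apparently normal, so a class studying that allele would need untagged animals.

Here the mutant also lacks lep-5. With both forms of repression gone, LIN-28 fluorescence rises roughly twentyfold, and tagged animals are as severely retarded as untagged ones. An untagged version would lead the students to the same conclusion.

The ordinary procedure therefore applies. Grow mutant and parent at the same temperature, and image the same cell type at the same larval stage with fixed settings. Subtract background, then divide mean mutant fluorescence by mean parental fluorescence. Score the adult cuticles on coded slides, and report the fraction of each strain with missing or incomplete alae, attributing the result to the combined genotype.

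The instructor should run the exercise with the two tagged strains as planned.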